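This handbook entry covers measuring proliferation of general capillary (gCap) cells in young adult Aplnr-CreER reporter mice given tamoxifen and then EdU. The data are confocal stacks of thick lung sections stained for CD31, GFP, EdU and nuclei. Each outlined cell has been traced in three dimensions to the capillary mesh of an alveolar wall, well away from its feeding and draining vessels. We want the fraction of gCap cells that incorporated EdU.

A hasty result from a whole-lung CD31⁺ GFP⁺ sort could credit gCap cells with arterial or venous proliferation, because this driver labels some of those cells too. Here, every outlined cell lies in a capillary, so count as usual.

1. Score the outlined CD31⁺ GFP⁺ cells as gCap, because aerocytes, the other capillary type, are almost entirely unlabeled.
2. Divide the EdU⁺ cells among them by the total scored. Position already excludes arteries and veins, so no further stain is needed.
3. Report one fraction per mouse, because animals are the independent replicates.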